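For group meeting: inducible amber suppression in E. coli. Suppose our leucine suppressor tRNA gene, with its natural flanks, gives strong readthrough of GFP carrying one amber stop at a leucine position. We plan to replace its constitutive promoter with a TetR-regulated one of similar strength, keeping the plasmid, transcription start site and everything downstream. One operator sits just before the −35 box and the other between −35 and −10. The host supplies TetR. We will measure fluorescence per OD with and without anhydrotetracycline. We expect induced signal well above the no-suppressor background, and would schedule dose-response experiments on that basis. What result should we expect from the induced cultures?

A tRNA has to be processed and folded correctly, so my first concern with a promoter swap is whether it changes the precursor. An operator downstream of the start site would add sequence to the leader and might affect maturation. Here both operators lie upstream, and the start site, natural flanks and everything downstream are retained. The cell should make the same precursor that already works, with the same processing and leucine charging.

Next I wonder whether there will be as much of it. Native tRNA promoters can be very strong, and a weaker replacement might lose the competition with release factor 1. But this one is specified to have similar strength, on the same plasmid. Placing operators just before the −35 box and within the spacer is a standard arrangement for TetR control in E. coli, and anhydrotetracycline should relieve repression efficiently.

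The induced cultures also receive a compound that the others don't. At ordinary inducing concentrations, though, anhydrotetracycline has little antibiotic activity and should contribute negligible fluorescence beside strong GFP expression. Suppression of natural amber stops could slow growth and affect fluorescence per OD, but the constitutive construct already gave a strong signal under that burden. The reporter's codon context is unchanged, and inserting leucine restores the original residue.

Some leak without inducer is possible because tRNAs are stable and reused. That would narrow the fold induction without lowering the induced signal, and the planned uninduced cultures will show it.

I expect, with good confidence, induced fluorescence well above the no-suppressor background, probably approaching the constitutive level once the tRNA and mature GFP have accumulated. I would run the measurement as planned and schedule the dose-response experiments.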